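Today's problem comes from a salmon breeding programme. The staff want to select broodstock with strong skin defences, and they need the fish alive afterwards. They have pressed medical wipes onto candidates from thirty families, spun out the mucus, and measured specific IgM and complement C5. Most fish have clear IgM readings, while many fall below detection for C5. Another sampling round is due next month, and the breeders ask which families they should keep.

Before ranking any family, measure what the wipe holds back. Divide scraped mucus from spare fish among filter tubes containing wipe, gauze or nothing, then spin and assay both proteins. Recovery is 100 times the absorbent concentration divided by the no-absorbent concentration. Why bother, when every fish was treated alike? Because losses depend on the protein. Wipes tend to preserve salmon IgM but lose C5, gauze does the opposite, and cotton loses both. Those undetectable fish may have useful C5. Resample with whichever material reliably recovers each protein, and then rank.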